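A cultured cell can hold thousands of plasmid copies without detectably expressing them. For unknown reasons, cells given several plasmids often express only some, so one marker overcounts those with the full set working. In general, carrying a construct does not establish that it acts, and unresponsive cells dilute the measured effect.

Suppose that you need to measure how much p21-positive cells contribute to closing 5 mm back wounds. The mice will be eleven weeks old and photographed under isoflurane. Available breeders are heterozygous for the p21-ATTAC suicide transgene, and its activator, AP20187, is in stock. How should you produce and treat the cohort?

A positive genotype, like that lone marker, can promise more than each cell delivers. Target cells that survive may close the wound and conceal their own importance. Although extra DNA doesn't rescue lipid transfection, copy number can matter here: a dose that delays closure in homozygotes may fail in heterozygotes, probably through weak expression. Labs disagree, so verify depletion.

1. Intercross, allowing four pups per homozygote needed, and confirm zygosity by genomic qPCR.
2. Give homozygotes vehicle or 2 mg/kg AP20187 shortly before wounding, as stored mRNA can yield p21 within about 90 minutes.
3. Stain for p21 protein at 24 hours, counting dermis and epidermis separately.
4. Compare wound areas on days 1–3, normalised to day 0.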